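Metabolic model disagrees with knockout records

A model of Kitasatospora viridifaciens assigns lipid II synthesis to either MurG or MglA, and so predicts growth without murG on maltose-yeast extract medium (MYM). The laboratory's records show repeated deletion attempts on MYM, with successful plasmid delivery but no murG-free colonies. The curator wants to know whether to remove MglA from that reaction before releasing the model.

Such records arise when a medium supports an established mutant but fails to yield it during construction, as MYM does for murG. Leave the reaction unchanged and retest. Select the deletion on L-phase medium (LPMA, 20% sucrose), staying on it through the second crossover. Confirm complete gene loss by sensitive PCR, then move the mutants promptly to MYM. Judge the model by their hyphal growth there, which should look normal because MglA substitutes. The evidence for this recovery effect is qualitative, so include a parallel MYM selection.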